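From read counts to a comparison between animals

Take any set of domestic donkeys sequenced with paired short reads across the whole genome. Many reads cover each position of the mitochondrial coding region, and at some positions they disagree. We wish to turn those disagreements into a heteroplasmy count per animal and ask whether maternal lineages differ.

The usual approach maps every animal to one standard reference, which wrongly assumes that the reference affects all animals equally. To see the problem, follow how a count arises.

The library holds fragments of mitochondrial and nuclear DNA. An aligner selects and places their reads, favoring those that resemble the reference. At each position we calculate f = m/n, where m is the number of accepted reads carrying the minor base and n is the accepted depth. The count is the number of positions with f of at least 0.15. Both m and n are measured after alignment, so both depend on the reference.

Write the count as C(r) = H + E(r), where H is the true count and E(r) is the net error on reference r. For one animal mapped twice, H cancels:

C(other clade) − C(own clade) = E(other clade) − E(own clade).

In donkeys this difference is large and positive for both deep clades, despite high depth and strict mapping quality. Call it D. It may come from nuclear copies of mitochondrial DNA appearing as minor alleles, or from alignment or calling errors at divergent sites.

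On a Clade B reference, Clade A animals carry D and Clade B animals do not, so D appears as a lineage difference. Moving everyone to a Clade A reference just shifts the excess to Clade B. Each animal therefore needs its own clade's reference, which gives the procedure.

1. Map to NC_001788 (Clade B). Remove duplicates and quality-failed reads, keeping properly paired primary alignments with mapping quality above 30.
2. Build consensuses at minimum base quality 20 and depth 5, and assign clades from a coding-region tree.
3. Remap Clade A to MK982180 with identical settings. This largely removes the apparent clade difference.
4. Count positions with f of at least 0.15.
5. For consensus quality control, exclude samples above the boxplot upper whisker for mixed or missing sites, using separate limits where clades differ.
6. Compare the lineages using only the counts from their own references.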